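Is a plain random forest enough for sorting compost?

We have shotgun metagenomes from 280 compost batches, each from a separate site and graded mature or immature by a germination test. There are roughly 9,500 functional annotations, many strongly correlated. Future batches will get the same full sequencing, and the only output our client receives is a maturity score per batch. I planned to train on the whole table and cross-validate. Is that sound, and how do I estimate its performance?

Correlated annotations can stand in for one another, so their importance rankings may shuffle between training sets while predictions barely move.

That causes trouble when someone builds a shortlist by cutting each split's ranking at its knee and keeping only the features common to all splits. The importance metric can then decide whether anything remains, and Gini averaged over about 20 forests tends to repeat better than SHAP at similar accuracy. Repeated pruning can also shed informative features unnoticed when classes separate easily, which is a reason to examine earlier rounds.

Your client receives only a score, computed from the full profile. No annotation has to survive a cutoff, so your plan is sound.

1. Set up stratified ten-fold cross-validation. With one batch per site, you can assign batches directly to folds.
2. Put any preprocessing that learns from the data inside the pipeline, so that it sees only training folds.
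3. Fit a forest on all annotations, starting with about 500 trees and adding more if the scores have not settled. Do any tuning in an inner cross-validation loop.
4. Score each held-out fold, and report the mean AUC and its spread.
5. If the client will read scores as probabilities, plot the observed fraction of mature batches against the held-out predictions. Fit any calibration within the training data.
6. Train the final model on all 280 batches, and freeze it along with the annotation database version.
7. Test it on later batches that also have germination results, since new seasons or feedstocks may change performance.

Should the client someday request a small marker panel, the choice of metric will need attention. Reports on Gini versus SHAP are mixed, so you would want to check how often each selects the same features across a shared set of splits. For the present job, held-out performance answers the question.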